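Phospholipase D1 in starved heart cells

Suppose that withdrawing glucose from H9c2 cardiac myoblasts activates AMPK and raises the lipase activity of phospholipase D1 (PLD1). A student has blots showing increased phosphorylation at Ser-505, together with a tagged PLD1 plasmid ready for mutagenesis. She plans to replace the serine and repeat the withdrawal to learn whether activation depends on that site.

A flat response from S505A would seem decisive, yet alanine here reportedly eliminates even basal lipase activity, leaving nothing to stimulate. The informative mutant is S505Q, because glutamine prevents phosphorylation while sparing basal function.

Since the evidence is slim, she should first confirm this in fed cells. At equal expression, (mutant − empty vector)/(wild type − empty vector) should be close to one. Only then can a lost starvation response implicate the phosphate. For an untested serine, she should build both substitutions and let this ratio decide, regardless of which side chain looks more like serine.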